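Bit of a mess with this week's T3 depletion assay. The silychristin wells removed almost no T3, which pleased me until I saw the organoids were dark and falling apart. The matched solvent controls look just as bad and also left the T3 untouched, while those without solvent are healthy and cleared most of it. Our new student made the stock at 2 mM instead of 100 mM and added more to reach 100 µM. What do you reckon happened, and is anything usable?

Almost certainly the solvent killed the organoids. Reaching 100 µM from a 2 mM stock means 5% solvent instead of 0.1%, which is far more DMSO or ethanol than they tolerate for long. Dying tissue stops metabolising T3, and your matched controls show that solvent alone accounts for the result.

The silychristin wells therefore tell you nothing about MCT8 inhibition or the compound's own toxicity. The solvent-free wells are usable as baseline depletion data, and the damaged wells suggest that little T3 is lost to plastic or spontaneous breakdown.

For the repeat:

1. Make a fresh 100 mM stock in DMSO, about 48.2 mg/mL, and check that it dissolves fully. Ask the student whether solubility prompted the change. If so, 50 mM gives a generally tolerable 0.2% DMSO.
2. Dilute into warm medium with prompt mixing, and look for precipitate.
3. Use fresh organoids, with untreated, matched solvent and organoid-free wells. Add 1 and 10 µM silychristin if you can spare the tissue.
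4. Photograph the organoids and measure ATP or LDH release, so you can show that reduced depletion occurs in healthy tissue.
5. Include an earlier sampling point, since near-complete clearance in controls can hide partial inhibition.

Writing the stock concentration and maximum solvent percentage on the dosing sheet should prevent a recurrence.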